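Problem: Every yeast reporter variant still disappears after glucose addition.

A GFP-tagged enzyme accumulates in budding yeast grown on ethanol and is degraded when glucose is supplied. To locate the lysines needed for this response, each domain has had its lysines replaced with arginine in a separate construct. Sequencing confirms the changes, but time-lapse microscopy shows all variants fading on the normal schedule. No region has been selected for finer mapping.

Possible cause: A construct may contain a stabilizing change whose effect is hidden by its other substitutions. Alternatively, lysines in different domains may be redundant. Neither possibility allows you to eliminate a domain yet.

Remedy: Return to the wild-type gene. Look up observed ubiquitination sites, then mutate the strongest candidates one at a time and in one small group, keeping changes per folded domain few. Without site data, use conservation and surface exposure as weaker guides. If there are only about ten candidates and no convincing order, test them all individually. Try small combinations if the singles fail. Removing every lysine at once risks hiding the effect again.

Controls: Compare each variant's fluorescence with wild type while the cells are still on ethanol. A protein that is scarce before glucose arrives reveals little by disappearing afterward. Normal fluorescence does not guarantee a valid negative. Count cells retaining signal at matched times in independent transformants, and check localization.

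Confirmation: Masking is sparsely documented. You have demonstrated it in your enzyme if a single mutant reproducibly persists while the larger mutant containing that change does not.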